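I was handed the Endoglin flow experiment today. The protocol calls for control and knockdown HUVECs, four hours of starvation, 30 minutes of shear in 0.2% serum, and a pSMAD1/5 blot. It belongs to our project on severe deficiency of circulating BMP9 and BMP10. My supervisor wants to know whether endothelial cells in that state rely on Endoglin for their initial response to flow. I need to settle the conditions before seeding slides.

The state we are modeling is ligand deficiency, and that settles the medium. At 0.2% serum, I estimate 1–30 pg/mL BMP9, below the roughly 50 pg/mL that half-maximally activates ALK1. That is the range I want.

I would be wary of this protocol if we were asking about normally supplied vessels. Scarce ligand can make Endoglin look more necessary than it is there, and I would need unstarved cells in 20% serum, sampled both early and after a day. Here, rich medium would replace the very ligands that are supposed to be missing. We are also asking only about the initial response, so 30 minutes fits.

I'll follow the protocol as written. I'll confirm the knockdown, withdraw serum and growth supplement from confluent slides for four hours, and shear them alongside static controls in the same 0.2% medium. Then I'll compare pSMAD1/5 induction between knockdown and control across independent cultures, using one serum lot. If induction is blunted, I'll report that Endoglin supports the acute flow response when ligand is scarce.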